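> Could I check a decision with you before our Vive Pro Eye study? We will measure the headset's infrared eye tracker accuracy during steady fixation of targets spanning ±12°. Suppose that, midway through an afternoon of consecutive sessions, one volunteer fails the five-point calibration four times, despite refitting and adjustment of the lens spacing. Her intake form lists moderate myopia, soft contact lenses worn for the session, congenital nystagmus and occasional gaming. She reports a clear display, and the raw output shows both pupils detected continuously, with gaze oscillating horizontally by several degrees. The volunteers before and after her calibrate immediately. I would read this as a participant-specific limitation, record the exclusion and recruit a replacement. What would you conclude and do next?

Four failed calibrations could come from the headset, the fit or the eyes, so I want to see which explains everything. A five-point calibration pairs each target with an eye position, and it assumes that the person can see the target, the cameras can see the eye, and the eye holds nearly still.

Could the headset have drifted or become smeared over the afternoon? The next volunteer calibrated immediately, as did the previous one, so that is very unlikely. Poor fit is also hard to sustain, since refitting and changing the lens spacing did nothing and both pupils were detected throughout. Myopia could blur the targets, but hers is corrected and she reports a clear display.

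The contact lenses deserve a little more thought, because a moving lens can disturb corneal reflections while leaving the pupil visible. However, I would expect small or irregular shifts, especially after blinks. Soft lenses are a poor explanation for a sustained horizontal oscillation of several degrees.

That leaves stillness. I know as a matter of clinical background that congenital nystagmus is usually horizontal, can easily reach this size, and often intensifies with the effort to fixate. Uncalibrated output gives me only an approximate amplitude, but the pattern matches her intake form. The tracker is probably reporting real movement and never getting the stable samples it needs.

Would excluding her flatter the result? It would if the question were how often this headset works across all users. Here the quantity is accuracy during steady fixation, with target position standing in for true gaze direction. For her that substitution fails, so even a forced calibration would leave me counting eye movement as instrument error. Further attempts could not supply the measurement the study needs.

I am confident that this is a participant-specific limitation, very probably caused by her nystagmus. I would record the exclusion with the four failures and their likely cause, recruit a replacement, and carry on with the setup unchanged.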